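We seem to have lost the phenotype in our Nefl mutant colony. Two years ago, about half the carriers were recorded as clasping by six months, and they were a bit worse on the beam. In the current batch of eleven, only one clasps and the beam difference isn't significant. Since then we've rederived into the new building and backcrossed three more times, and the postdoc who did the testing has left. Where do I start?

Start with how the testing was done, because a change of observer is the likeliest explanation. Clasping depends heavily on suspension time and what counts as positive, and beam results depend on width and training. Ask the postdoc for the protocol and any videos, then film carriers and wild-type littermates the same way at six months or older. Score old and new videos together, blind.

Mildly neuropathic mice can stay spread for a minute or two before gradually closing their legs. Before calling the test negative, film one continuous six-minute suspension, with ethical approval and stopping for distress, and compare hindlimb angles between genotypes at 1 to 2 and 4 to 5 minutes. Nefl mice may behave differently, so plot each minute too.

You also may not have lost anything. One in eleven is low against half, but the original rate was an estimate too, and a small beam deficit could easily miss significance with this sample. Compare effect sizes and confidence intervals, matching age and sex.

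Meanwhile, confirm the mutation from fresh biopsies and measure nerve conduction and response amplitudes, adding axon calibre if you can spare a few mice. If the nerves are as abnormal as previously reported, the model is intact and you need a more sensitive readout or older animals.

If the nerves are milder too, suspect the backcrossing, especially if the original background was mixed or the substrain changed. Check with a SNP panel against archived DNA, and recover frozen stock if they differ. I'd investigate the new building's diet, housing and microbiota last.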